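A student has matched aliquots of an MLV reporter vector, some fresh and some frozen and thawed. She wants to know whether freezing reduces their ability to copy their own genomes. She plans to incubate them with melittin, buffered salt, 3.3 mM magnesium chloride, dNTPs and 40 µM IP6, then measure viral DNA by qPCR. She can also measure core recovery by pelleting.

**1. What must she change before comparing the aliquots?**

She must supply ribonucleotides from neutralized stocks, at final concentrations of 6.7 mM ATP, 1.75 mM GTP, 0.7 mM UTP and 0.18 mM CTP. Otherwise even fresh particles will yield little DNA, especially long DNA, obscuring any freezing damage. After DNase treatment and inactivation, she should run the reactions for 10 hours at 37 °C, purify the DNA, and quantify early, intermediate and late targets.

**2. Could she simply choose whichever additive gives the best core recovery?**

No, because a preserved core is not necessarily active. All four ribonucleotides stabilize cores, but only ATP or CTP, at 6.7 mM, can stand in for the mixture. Likewise, recovery improves up to millimolar IP6, whereas synthesis is best at 40–80 µM. DNA yield should decide.

**3. How can she tell whether this applies to her buffer?**

She should test fresh particles with and without ribonucleotides, expecting omission to nearly eliminate a 1.5 kb endpoint PCR product. The evidence covers one buffer system, and higher dNTPs or different free magnesium might change the outcome.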